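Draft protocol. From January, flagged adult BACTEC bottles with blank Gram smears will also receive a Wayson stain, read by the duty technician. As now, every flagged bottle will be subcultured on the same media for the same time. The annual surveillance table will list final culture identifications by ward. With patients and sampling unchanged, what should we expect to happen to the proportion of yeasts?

Comments. Adding one smear to another invites shared failures, since both need visible cells in a drop. Indeed, Wayson appears to rescue far fewer yeasts than Gram-negative bacteria, possibly because yeasts are sparse or clumped. Yeasts, predominantly Candida albicans, can consequently form half of the double misses, and a table based on microscopy would need miss rates for each group at each stain.

That may well happen on your bench, but it cannot change this table. Every bottle is cultured identically, and an isolate counts once whether it was seen early or not. Expect the same yeast proportion, apart from ordinary fluctuation.

1. Extract final identifications as usual.
2. Divide yeast isolates by all isolates.
3. Compare directly with previous years, without any staining correction.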